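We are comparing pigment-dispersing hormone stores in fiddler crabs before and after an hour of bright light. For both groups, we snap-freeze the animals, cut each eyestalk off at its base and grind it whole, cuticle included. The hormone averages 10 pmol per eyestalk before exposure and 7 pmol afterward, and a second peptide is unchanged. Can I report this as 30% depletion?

Yes. Such comparisons mislead when a hormone-rich region can be left behind during dissection, especially in one group, and a widespread reference hides the loss. You grind the entire eyestalk, so the sinus gland and its surrounding tissue enter every extract.

Use the ordinary calculation, 1 − (7 / 10) = 0.30. Report a 30% net fall in content per eyestalk, with a confidence interval that treats each crab as one replicate. The unchanged second peptide supports reading the fall as selective.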